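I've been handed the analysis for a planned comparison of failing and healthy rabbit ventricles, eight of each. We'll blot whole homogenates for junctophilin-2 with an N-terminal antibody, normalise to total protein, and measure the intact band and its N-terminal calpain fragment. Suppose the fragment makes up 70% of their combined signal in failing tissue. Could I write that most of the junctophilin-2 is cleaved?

That sentence would turn a statement about brightness into a count of two kinds of molecule. The conversion needs an exchange rate for each kind, and I'd be setting them equal without evidence. Under unequal rates, a minority species can dominate the picture.

The minority here could be the fragment. N-terminal antibodies can favour short pieces of junctophilin-2, although the evidence is qualitative and there's no established explanation. If ours does, the ventricles could hold mostly intact protein while I announce that most is gone. Normalising wouldn't help, because it scales both bands in a lane together.

I mustn't assume that the antibody sees both forms equally just because both carry its whole epitope. To claim a proportion, I need reference digests of purified protein, with bands identified by mass spectrometry and measured by both Coomassie and blotting at linear loads. Stain over calculated mass estimates relative moles, and blot signal over moles gives each form's response. I'll check those responses in denatured homogenate, divide the tissue bands by them, and test whether the same correction reproduces the stained composition of a separate digest.

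Until then, I can report only how each band differs from the same band in healthy hearts.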